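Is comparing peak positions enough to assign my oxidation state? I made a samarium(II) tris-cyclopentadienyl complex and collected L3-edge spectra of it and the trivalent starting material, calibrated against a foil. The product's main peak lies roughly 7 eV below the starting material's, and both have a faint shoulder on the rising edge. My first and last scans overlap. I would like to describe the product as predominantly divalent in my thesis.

Yes, that comparison supports your description.

Peak position becomes a weak test when reduction puts the electron into a 5d orbital, as it does for gadolinium or erbium in this ligand family. The peak then drops by only about 0.2–1 eV, and a good sample resembles an oxidized one. For those compounds, you would examine the second derivative to see whether the trivalent minimum 2–3 eV below the peak has vanished.

Your metal is samarium, whose divalent ion is 4f⁶5d⁰. An added 4f electron affects the 2p core much more strongly and lowers the peak by 7–8 eV, which matches what you describe. Ions of this type retain the shoulder after reduction, so yours is no evidence of oxidation.

Finish in the normal way by overlaying the normalized spectra and inspecting the product at the starting material's peak energy. Any substantial Sm(III) would give a second peak there. Your overlapping scans also argue against progressive beam damage. Should you want a numerical purity, calibrate it with known mixtures first.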